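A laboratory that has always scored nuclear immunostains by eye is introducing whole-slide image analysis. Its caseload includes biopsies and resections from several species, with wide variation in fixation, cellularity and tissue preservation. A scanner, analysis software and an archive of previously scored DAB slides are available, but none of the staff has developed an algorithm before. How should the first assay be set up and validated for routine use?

Start with one marker in one species and tumour type, such as Ki-67 in canine mast cell tumours, and adapt the software's built-in nuclear algorithm. Have a pathologist define the cells to count, hotspot or whole-tumour scoring, the minimum cell number (commonly 500 to 1,000) and the reported result. If an existing clinical cutoff will be used, match its counting method.

Fix the staining protocol and scanner settings, usually 20x at about 0.5 µm per pixel. Select 20 to 30 development cases and a separate 60 or so for validation, covering biopsies, resections, poor fixation, heavy inflammation and scores near the cutoff. Check archived slides for fading, and restain where they no longer resemble current work.

Build the algorithm in stages, checking overlays at each. Outline the tumour by hand, excluding necrosis, folds and crush, then set the haematoxylin and DAB stain vectors, tune nuclear detection and choose the positivity threshold against controls. Add a cell classifier if leukocytes or stroma contaminate the count. In mast cell tumours, granulocytes can stain weakly and inflate Ki-67 scores. If yours do and the software can't separate them, try reporting strongly stained nuclei per mm² alongside percent positive. This misses paler tumour cells, isn't proven to be tumour-specific and can't use manual cutoffs, so check it against manual counts and flag heavily inflamed cases. Lock all settings before opening the validation set.

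Have two blinded observers count the same regions as the software, since archived visual estimates are too imprecise to be the only reference. Set acceptance criteria beforehand, for example an intraclass correlation of at least 0.9 and 90% category agreement, judged alongside agreement between the observers. Use Bland-Altman plots to reveal bias, and review discordant cases by specimen type, preservation and inflammation. Repeat about ten cases across staining runs, scans and operators, including region selection. If poorly preserved material fails, exclude it and keep manual scoring for it.

Run both methods in parallel for a month or two before going live, with a pathologist approving every overlay. Write the rejection criteria into the procedure, record software versions, and chart a control tissue's score on every run to catch drift. Keep the validation images for rechecking software updates, and validate each new species, tissue or marker before adding it.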